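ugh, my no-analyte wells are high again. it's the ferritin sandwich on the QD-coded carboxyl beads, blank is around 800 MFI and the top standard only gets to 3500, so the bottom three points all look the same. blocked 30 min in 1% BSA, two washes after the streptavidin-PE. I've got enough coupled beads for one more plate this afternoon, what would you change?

Before using the plate, read a few coupled beads in buffer alone. My first suspect is QD emission leaking into the PE channel, which no blocking will fix. If you can spare a few wells, also run beads with streptavidin-PE only, and with detection antibody plus streptavidin-PE, in plain BSA buffer. That takes about an hour, and the step where the signal jumps tells you what to change.

1. If beads alone read near 800, it's optical. Use your dimmest code or the one furthest from PE emission, or compensate using those beads. Subtraction removes the offset, but not its noise.

2. If it jumps with detection antibody, halve the concentration, aiming for about 0.5 to 1 µg/mL. Spin the stock for 5 to 10 minutes at top microfuge speed to remove aggregates.

3. If streptavidin-PE alone does it, drop to 1 to 2 µg/mL for 20 to 30 minutes and wash more.

4. If only the full blank is high, suspect the diluent or carryover. Serum can contain ferritin that your antibodies recognize, so use fresh serum-free diluent and load the blanks first.

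Unless it's purely optical, I'd block for an hour in PBS with 1% BSA and 0.05% Tween 20, and dilute both detection reagents in that too. Wash three times after the detection antibody and four times after streptavidin-PE, using PBS-Tween with 30 to 60 second soaks. Avoid milk, since it contains biotin.

If there's no time to test first, put those controls on the plate and run duplicate curves at your current and half-strength detection reagents, with at least four blanks each. Choose whichever best separates the low standards from the blank plus three standard deviations, even if the top signal falls.

If the bottom three still overlap, quantify from the fourth upward today. Running samples at a second, lower dilution gives them a better chance of landing in that range.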